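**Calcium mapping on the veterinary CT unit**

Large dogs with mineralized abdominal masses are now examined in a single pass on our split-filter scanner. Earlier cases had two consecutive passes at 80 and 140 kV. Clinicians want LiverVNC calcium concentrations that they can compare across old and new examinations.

1. Measure calcium standards' low-energy versus high-energy HU slope at two diameters per technique. Increasing girth can reduce the split-filter ratio while raising the sequential one, and your unit's trend needs confirming before you predict errors.
2. Clear the iodine beam-hardening option, because it overcompensates for calcium. At human abdominal size, split-filter values may saturate high or low, while sequential scans retain calcium and read about one-fifth short.
3. Reprocess every examination with the slope and concentration calibration for its girth and technique, since mismatched values remain biased.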